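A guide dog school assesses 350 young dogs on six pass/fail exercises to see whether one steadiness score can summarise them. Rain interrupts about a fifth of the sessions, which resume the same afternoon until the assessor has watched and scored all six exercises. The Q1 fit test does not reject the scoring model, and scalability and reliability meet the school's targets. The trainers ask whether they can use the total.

Pass/fail outcomes under a Rasch model retain chance variation, so a dog with a 70% chance of passing still fails three times in ten. Q1 relies on this when comparing observed and expected passes within score groups.

**1. When can data preparation make these checks misleading?**

Replacing unscored exercises with the likeliest result for that dog and exercise removes the variation and can cause frequent false rejections, despite refitting. Using each dog's rounded average can instead pass Q1 while exaggerating scalability and reliability. With gaps, one should fit just the observed outcomes.

**2. Do the interruptions raise that concern here?**

They do not, because the sessions resumed and every outcome was watched. No score was calculated from other scores, so the ordinary analysis of the full table applies.

**3. What should the trainers be told?**

They can go ahead and count each dog's passes. Report Q1, scalability, reliability and exercise difficulties as calculated, with the usual understanding that a passed test supports the model without proving it.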